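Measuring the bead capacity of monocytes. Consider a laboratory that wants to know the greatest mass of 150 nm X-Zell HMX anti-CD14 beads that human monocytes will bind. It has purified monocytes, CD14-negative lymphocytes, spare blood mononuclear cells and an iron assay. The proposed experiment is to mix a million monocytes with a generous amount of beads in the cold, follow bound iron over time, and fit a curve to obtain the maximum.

The fitted maximum will describe only that incubation. With these beads, binding can level off at a third to a half of the attainable load while about 95% of the beads remain free. The plateau rises with dose, so even a perfect fit does not give capacity. A small fraction of well-binding beads may run out, or crowding may slow binding until it looks finished. Capacity is measured by supplying beads in successive rounds until the load stops rising.

1. Prepare a tube for each round to be measured, with matching tubes of CD14-negative cells. Include a fourth round and a higher-dose tube.
2. Suspend 10^6 cells in 100 µL of PBS with 5% BSA and 16 µg of beads. Incubate for 30 minutes at 4 °C, mixing every 10 minutes.
3. Pellet, resuspend with 48 µg of beads, and incubate as before.
4. Repeat with 16 µg of beads in each later round.
5. After each round, dilute one tube and its control to 10 mL each, and wash twice at 300 × g for 10 minutes.
6. Assay iron against standards containing 1–9 µg of beads and two million blood mononuclear cells.
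7. Subtract the matching control, because background binding accumulates and pelleted aggregates also count as signal. Plot the corrected load per cell against round number.

Loading can double or triple and level off by round three, at a cost of five times the beads and three times the incubation time. No advantage has been established over a single incubation of matched dose and duration, here 80 µg for 90 minutes, which an additional tube can test. Effects on viability, function and separation are also unestablished, so check them if the cells will be used afterwards.

If the last round still adds specific signal, run another. Once the corrected load is flat, report it as capacity.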